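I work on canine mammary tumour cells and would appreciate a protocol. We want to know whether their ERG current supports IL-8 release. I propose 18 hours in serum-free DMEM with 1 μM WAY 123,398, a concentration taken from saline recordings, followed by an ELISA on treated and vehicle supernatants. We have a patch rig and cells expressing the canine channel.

Your ELISA value will be the IL-8 accumulated over 18 hours in warm medium, so it reflects whatever block the drug maintains there. A saline recording doesn't measure that. With human hERG1 in HEK cells, 1 μM WAY gives roughly 90% block in saline, yet much less once it has spent 15 minutes at 37°C in serum-free Opti-MEM. The reason is unknown, and it isn't established whether DMEM or the dog channel gives the same loss. If so, you could get a false negative, so start at the rig.

First, choose 1 μM and a higher concentration. It is reasonable to try 40 μM, which retains strong block of the human channel after a day in Opti-MEM with cells, though you may need less.

Second, make three preparations of each: one fresh in saline, one in your DMEM for 15 minutes at 37°C, and one in DMEM kept on the tumour cells for 18 hours. Carry drug-free solutions alongside.

Third, apply them to voltage-clamped cells expressing the canine channel. The hERG1 protocol of 10 seconds at 0 mV, followed by a tail measurement at −120 mV, is a starting point. Percentage block is 100 × (1 − tail with drug ÷ tail in the matching drug-free solution).

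Fourth, compare the preparations. If incubation weakens 1 μM, run the ELISA across a range ending at a concentration that stays effective, and ask whether IL-8 falls as block rises.

Fifth, check specificity, because high concentrations of hERG blockers also inhibit EAG channels. Expose an EAG-expressing line without ERG to the entire range, try another blocker, count the cells and measure a second secreted product.

Stay with 1 μM if it keeps its block. Otherwise, move up with those controls, and draw no negative conclusion from a dose you haven't verified.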